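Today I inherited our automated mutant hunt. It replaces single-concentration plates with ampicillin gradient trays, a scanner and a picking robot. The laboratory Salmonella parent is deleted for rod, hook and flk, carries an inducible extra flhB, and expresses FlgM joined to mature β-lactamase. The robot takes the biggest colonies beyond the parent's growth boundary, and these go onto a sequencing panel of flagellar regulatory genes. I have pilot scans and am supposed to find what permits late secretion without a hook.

A gradient still rewards any route into the periplasm. With recessive flhB alleles covered, about half my picks could be secY (prl) mutants, whose Sec channel accepts the unaltered fusion. The flagellar remainder may have weakened FliP, FliQ or FliR pores. A regulator panel would overlook both, so establishing the export route matters most.

1. I will spread about a billion cells from each of at least ten independent cultures, keeping the extra flhB induced. Bile-salt agar spanning 15 µg/mL ampicillin is my starting point, calibrated against the parent. I will replica-plate to remove background and have the robot collect small colonies too.

2. I will delete fliP in a copy of each isolate. Continued resistance sends me to secY, and to possible deletions attaching the flgA signal peptide to the reporter. Linkage to markers near secY, flhBAE and fliE–fliR offers another quick sort.

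3. Where resistance needs fliP, I will sequence fliQ first, then fliP and fliR. I will also delete fliK and restore flk in separate derivatives. Each should shut off a pore mutant's late export, whereas mutants missing FlhB's cleaved domain do not need FliK. A sluggish pore probably gives FliK time to act on FlhB, so FliK dependence would not imply an assembled structure.

4. I will determine ampicillin MICs with the early reporters FlgE-Bla and FliK-Bla in rodless derivatives. Values below the parent's support a pore defect, but normal ones cannot dismiss it.

5. If one allele keeps arising independently, I will test whether it is recessive. If so, I will supply that wild-type gene as well and reselect to uncover rarer classes.

The expected proportions rest on few isolates, and my picking rules could shift them, so I will tally my own. Slower FliK transit remains an inference.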